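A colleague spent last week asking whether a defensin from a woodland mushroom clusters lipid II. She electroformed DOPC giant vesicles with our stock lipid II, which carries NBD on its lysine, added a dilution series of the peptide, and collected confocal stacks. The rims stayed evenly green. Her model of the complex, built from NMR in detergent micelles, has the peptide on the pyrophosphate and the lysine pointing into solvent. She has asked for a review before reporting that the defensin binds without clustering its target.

The images cannot support that conclusion yet. If the defensin engages the pentapeptide, a dye on the lysine may abolish clustering altogether. Her model does not exclude this, because micelles can misrepresent the interface that forms in a membrane.

She should move the dye to the far end of the undecaprenyl tail, leaving the headgroup native. To do so, she can phosphorylate omega-azido undecaprenol, convert it to azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc, and attach NBD-alkyne by copper-catalysed click chemistry. She should then image vesicles containing about 0.4 mol% of the purified probe, looking for patches that untreated vesicles lack.

Whatever she sees, she should also test for assembly without dye. Atomic force microscopy on supported bilayers with 1 mol% native lipid II will serve, alongside bilayers with none.

The evidence for this interference is qualitative and limited to one ligand, so her negative may still be real. Comparing binding to labelled and native lipid II will help, although equal binding would not show that the labelled complex can assemble.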